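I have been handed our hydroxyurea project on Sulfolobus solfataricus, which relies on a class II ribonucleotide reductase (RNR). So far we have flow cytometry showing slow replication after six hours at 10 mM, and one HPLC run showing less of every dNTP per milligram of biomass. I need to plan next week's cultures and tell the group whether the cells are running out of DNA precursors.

Most people would start by comparing those raw values and concluding that RNR is inhibited. But dead cells lose their nucleotides and still count as biomass, and this dose could kill a large share of my culture.

I should predict supply and demand separately. Inhibited RNR would drain the pools. If this enzyme is spared while replication slows, unused dNTPs should accumulate. Relative to total NTPs, I would expect dATP, dGTP and dTTP to double or triple, while dCTP might fall by up to half.

I will sample 0, 2, 5 and 10 mM at two, four and seven hours, adjusting to include the mildest condition that slows replication. Each sample needs viability, an intact cell count and a DNA profile, because a pileup in early S phase can shift average pools.

I will filter about 3 × 10¹⁰ cells per sample into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, then quantify all four dNTPs and all four NTPs.

The denominator matters most. If summed NTPs track intact cell number, I will calculate this for each dNTP:

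R = (dNTP/ΣNTP in treated cells) ÷ (dNTP/ΣNTP in untreated cells).

If NTPs per intact cell shift, I will use dNTPs per intact cell instead, since rising NTPs lower R and falling NTPs inflate it. I will report absolute amounts either way.

Then I will read the four together. Increases in most would argue against general starvation, whereas several marked decreases would suggest restricted supply. A modest dip in dCTP alone might affect fork speed but would not establish RNR inhibition.

The evidence behind my expectations is thin, results differ between labs, and reduced consumption remains an untested explanation. I need to check the pattern in independent cultures before giving the group an answer.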